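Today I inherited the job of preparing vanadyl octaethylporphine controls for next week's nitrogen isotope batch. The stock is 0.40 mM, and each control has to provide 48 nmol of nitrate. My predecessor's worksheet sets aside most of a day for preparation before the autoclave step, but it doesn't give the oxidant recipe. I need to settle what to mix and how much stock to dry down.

I'll use 0.05 M potassium persulfate in 0.5 M sodium hydroxide and count on near-total conversion without irradiation. Dividing 48 by four nitrogens gives 12 nmol of pigment, so I'll dry 30 µL, add 1 mL of reagent, and autoclave it tightly capped (120°C, 55 minutes).

The film's insolubility tempts me to expect losses, but persulfate's poor reputation here probably comes from recipes short of base. Since only pure standards support this, and thinly, I'll compare yield and δ15N against an irradiated split once. If nitrate runs low, alkalinity is my first suspect.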